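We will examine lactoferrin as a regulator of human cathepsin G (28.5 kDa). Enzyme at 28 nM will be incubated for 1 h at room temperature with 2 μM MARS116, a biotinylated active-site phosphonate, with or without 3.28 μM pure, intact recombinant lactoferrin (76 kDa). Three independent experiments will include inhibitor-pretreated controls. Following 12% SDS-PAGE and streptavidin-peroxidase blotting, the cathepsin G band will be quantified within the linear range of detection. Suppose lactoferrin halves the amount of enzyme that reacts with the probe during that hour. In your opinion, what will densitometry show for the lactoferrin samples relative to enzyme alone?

I need to know what separates these lanes besides the amount of labelled enzyme. The obvious difference is about 250 μg/ml of lactoferrin beside 0.8 μg/ml of cathepsin G. At nearly 120-fold molar excess, even slight labelling of lactoferrin could give a visible band, and that signal would not cancel against enzyme alone. However, it would run near 76 kDa, well clear of 28.5 kDa on a 12% gel. To interfere, it would need a labelled fragment of just the wrong size, and erasing the decrease would require about 14 nM of it. The preparation is pure and intact, and the phosphonate favours an activated serine in a suitable pocket. Even allowing for some cleavage during the hour, I find that unlikely. Signal independent of cathepsin G activity should also show up in the inhibitor-pretreated lactoferrin samples.

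I also wonder whether the extra protein changes recovery, since dilute, cationic cathepsin G can stick to tubes and lactoferrin could act as a carrier. Any effect on how much enzyme is available to react is already included in the supposed halving. Only unequal recovery after labelling would distort the ratio, and heating with SDS sample buffer in the reaction tube should recover most adsorbed enzyme from both. A typical load would contain just a few micrograms of lactoferrin, too little to disturb migration or transfer much at a distant position.

Each reacted enzyme molecule carries one covalently attached biotin, which survives denaturation, while noncovalently bound lactoferrin comes off and cannot shield it from streptavidin. Detection is within the linear range, so the signal should follow the amount labelled.

I therefore expect the background-corrected cathepsin G band in the lactoferrin samples to be about 50% of that for enzyme alone, with little or no band in the inhibitor-pretreated controls.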